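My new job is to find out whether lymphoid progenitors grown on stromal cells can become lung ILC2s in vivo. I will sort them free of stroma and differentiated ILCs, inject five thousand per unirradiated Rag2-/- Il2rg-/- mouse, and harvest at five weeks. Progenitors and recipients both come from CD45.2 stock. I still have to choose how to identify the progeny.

Carry-over of mature ILC2s from the culture is the usual objection, but the sort addresses that.

What bothers me is seeking a tiny, unmarked yield in a recipient that I merely believe to be blank. A residue too slight to matter beside a large yield can make up the whole of a small one. With so few progenitors and one CD45 allele throughout, host cells could have me claiming a potential that my cultures lack.

This strain's lungs can contain Lineage- CD127+ cells, some Gata3-high, so those markers cannot establish descent from my cells. The residents lack ST2 and CD25. They turn up in some labs and not others, and I cannot know how they compare with my yield until I measure them.

I will therefore stain uninjected littermates in every run, with recipients of fresh wild-type marrow as positive controls. I will define ILC2s as Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+, check that uninjected lungs have essentially none, and accept only absolute counts clearly above theirs. To claim any less mature progeny, I will need a donor label.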